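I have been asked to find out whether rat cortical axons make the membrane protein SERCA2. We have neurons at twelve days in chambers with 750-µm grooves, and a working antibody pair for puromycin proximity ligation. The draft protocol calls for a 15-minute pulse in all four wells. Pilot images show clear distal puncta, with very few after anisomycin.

I must give puromycin only to the axons, keeping their compartment at lower volume to oppose leakage. Somatic labelling alone can produce axonal puncta across this distance within 15 minutes, and anisomycin suppresses both sources, so the pilot leaves origin unresolved.

I will check crossover both ways, using identical pulses and immediate fixation. After axonal dosing, cell bodies should be virtually blank. In sister chambers dosed only somatically, I will confirm somatic labelling and count axonal puncta. With blank cell bodies, axon-only signal above inhibitor background supports local synthesis, especially if it also exceeds that crossover.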